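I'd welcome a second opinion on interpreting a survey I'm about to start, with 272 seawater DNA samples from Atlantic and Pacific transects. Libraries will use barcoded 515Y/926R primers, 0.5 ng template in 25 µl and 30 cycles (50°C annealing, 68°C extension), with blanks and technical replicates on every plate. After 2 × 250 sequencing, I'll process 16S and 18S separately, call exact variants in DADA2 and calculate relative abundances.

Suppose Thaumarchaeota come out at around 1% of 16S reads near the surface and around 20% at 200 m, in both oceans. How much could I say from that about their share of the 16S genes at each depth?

Your reads count the molecules that were amplified and survived processing, so the main question is whether Thaumarchaeota gain or lose relative to everything else. Small efficiency differences can compound over 30 cycles. However, 515Y/926R matches marine Thaumarchaeota well, with the Y in the forward primer removing a known mismatch, and it also covers abundant competitors such as SAR11. Your 50°C annealing is permissive, and 0.5 ng supplies roughly 100,000 or more templates. I would expect modest bias.

If their true share were the same at both depths, a constant bias would give you roughly the same read percentage at both. Turning that into 1% versus 20% would require about a 25-fold change in relative amplification with depth, which is implausible with these primers. Even a twofold bias either way would put the underlying shares at roughly 0.5–2% and 11–33%. If the group were absent, PCR errors would not create abundant, recognisably thaumarchaeal variants, and substantial contamination should appear in your blanks.

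The denominator could also hide some signal, because these primers amplify chloroplast 16S, which is more abundant near the surface. But even if plastids made up half the surface reads, removing them would only move 1% to 2%. State whether you include them. Processing 18S separately keeps its different recovery out of this calculation.

You could reasonably say that Thaumarchaeota make up on the order of 1% of the 16S genes in your surface DNA and roughly a fifth at 200 m, with a strong enrichment at depth in both oceans. Those are useful approximate gene shares, and a marine mock community would let you put tighter limits on their accuracy. Converting them to cell fractions or abundance per litre would require additional information on gene copy number and recovery.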